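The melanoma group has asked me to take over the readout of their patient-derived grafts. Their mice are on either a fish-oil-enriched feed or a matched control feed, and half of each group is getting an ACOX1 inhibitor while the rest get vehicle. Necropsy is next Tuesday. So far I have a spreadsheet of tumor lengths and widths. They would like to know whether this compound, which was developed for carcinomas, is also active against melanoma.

Ordinarily I would compare volumes, but volume counts fluid and dead tissue as cancer. In carcinoma grafts on fish oil, blocking ACOX1 can deplete cancer cells without visible shrinkage, apparently because fluid, necrosis and maybe stroma take their place. Support is thin, and melanoma may differ, so I will specify viable burden as primary now and see whether size agrees.

For a carcinoma I would score pan-keratin. Melanomas usually lack it, so I need a human-specific marker.

On Tuesday I will weigh, bisect, drain and reweigh every tumor identically. I will stain at least three evenly spaced levels for the marker and nuclei, locate necrosis on adjacent H&E, and score entire sections blind. Picking attractive fields or rejecting torn slides could erase the response.

Only marker-positive cells with intact nuclei outside necrosis qualify. Burden is their share of the tissue area times drained weight, with necrosis and stroma counted as tissue and skin, tears and cavities omitted. I will compare drug with vehicle on each feed and test the interaction on log burden.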